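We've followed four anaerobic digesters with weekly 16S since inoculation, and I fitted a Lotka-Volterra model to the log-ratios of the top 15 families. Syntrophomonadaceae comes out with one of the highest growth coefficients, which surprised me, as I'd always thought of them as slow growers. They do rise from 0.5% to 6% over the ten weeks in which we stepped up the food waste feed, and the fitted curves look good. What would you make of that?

I'd read it as enrichment under heavier feeding, which is compatible with slow growth. More food waste supplies more butyrate and longer fatty acids, their substrates, and a twelvefold rise in ten weeks means their share doubled only about every 20 days.

Without a feed term, the model can absorb that rise into the growth coefficient. That coefficient is also relative to your log-ratio reference and, with proportions as predictors, can't be separated from the interactions, however good the curves look.

I'd refit with organic loading rate as a covariate and see whether their rank survives that and dropping each digester in turn. For actual growth, scale by total 16S qPCR on your stored DNA and allow for washout using the solids retention time. If those totals, divided by their mean, have a variance near or above 1, changing biomass may also have scrambled your log-ratio growth ranking. If butyrate stayed low, the Syntrophomonadaceae were probably keeping pace with supply.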